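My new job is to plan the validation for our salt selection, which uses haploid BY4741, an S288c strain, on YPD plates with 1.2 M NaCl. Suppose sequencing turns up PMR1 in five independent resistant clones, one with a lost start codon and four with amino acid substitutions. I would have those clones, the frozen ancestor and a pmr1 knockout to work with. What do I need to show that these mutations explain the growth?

A lost start codon tempts me to just plate the knockout. But in this background, deleting PMR1 makes cells sensitive on NaCl plates, while evolved start-loss and missense alleles make them resistant. I would be throwing out the right gene. Lithium would hide the difference, since both kinds of mutant resist it.

So I need to put the exact start loss and two of the substitutions into the ancestor, one per strain, at the native locus. Any marker goes into my wild-type control too. Then I'll spot tenfold dilutions of ancestor, rebuilt strains, evolved clones and knockout together on YPD with and without 1.2 M NaCl.

If a rebuilt strain grows like its evolved clone, I'll call that allele sufficient, however badly the knockout does. If it falls short, I can backcross the clone and sequence resistant and sensitive spore pools to look for what else contributes. Neither branch requires me to explain the knockout's odd behaviour. I'll order repair templates for the three alleles as soon as I have their sequences.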